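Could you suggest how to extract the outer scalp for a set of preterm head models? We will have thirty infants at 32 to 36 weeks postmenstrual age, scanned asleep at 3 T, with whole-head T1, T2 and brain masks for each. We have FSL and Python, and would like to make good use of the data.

Having two views of the same border makes it tempting to combine them. Yet a method that listens to a vague signal can be talked out of a sharp one. In your infants, the vague signal is the scalp edge on T2. That is probably why supplying it to FSL's Betsurf can more than double the 95th-percentile error, leaving local distortions in models you would expect to be your best.

Since T2 can make this surface worse, begin with T1 alone. Choose the threshold that maximises w0 × w1 × (m0 − m1)², where w is the voxel fraction and m the mean intensity on either side. Fill the mask in all three planes and extract a one-voxel boundary. Expect roughly the average accuracy of T1-only Betsurf, with far milder worst errors, and confirm this against about three hand-traced infants at each of four ages.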